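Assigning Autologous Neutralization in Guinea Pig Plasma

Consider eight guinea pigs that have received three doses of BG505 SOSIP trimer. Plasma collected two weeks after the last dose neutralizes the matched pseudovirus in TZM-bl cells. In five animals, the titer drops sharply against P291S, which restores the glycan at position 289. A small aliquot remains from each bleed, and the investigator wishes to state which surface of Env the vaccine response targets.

Spend the remaining plasma on a side-by-side comparison of the parent, the three separate knock-ins (S241N, P291S and T465N), a glycan 339 deletion and a 357–360 mutant. Add changes at 363, 392 and 396 if volume permits. This breadth is necessary because both hole and C3/V4 antibodies can fail completely against P291S.

Check the panel with known hole and broadly neutralizing antibodies. Then compute 100 × mutant ID50 / parent ID50, treating less than 50% as a loss. Lower that threshold when replicates differ nearly twofold.

Sensitivity at 357–360 or 396 places a response in the C3 region, where two epitopes overlap. A further requirement for glycans 339/392, with S241N unaffected, supports C3/V4 regardless of P291S escape. Sensitivity to T465N, with the other knock-ins tolerated, suggests C3/465, though T465N remains untested on guinea pig C3/V4 antibodies.

A hole assignment needs S241N loss, largely preserved activity against C3/V4 mutants, and a footprint excluding fusion-peptide recognition. Score mixed patterns separately, and record P291S loss alone as "P291S-sensitive, epitope unresolved."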